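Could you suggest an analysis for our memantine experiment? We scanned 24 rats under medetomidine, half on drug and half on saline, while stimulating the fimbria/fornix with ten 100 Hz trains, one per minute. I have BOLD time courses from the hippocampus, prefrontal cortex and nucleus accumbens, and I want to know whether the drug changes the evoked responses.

Most people would average each group straight away, but that mixes two states. In about half of rats, the first hippocampal response stays elevated, probably from afterdischarges. Those rats also respond differently to late trains, so discarding train one fixes nothing.

With treatment hidden, label each session prolonged or brief from that first response, and use the label for every region. Average trains five to ten per rat, then compare memantine with saline within each class. Report class counts and the all-animal comparison too, since memantine could change which state occurs.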